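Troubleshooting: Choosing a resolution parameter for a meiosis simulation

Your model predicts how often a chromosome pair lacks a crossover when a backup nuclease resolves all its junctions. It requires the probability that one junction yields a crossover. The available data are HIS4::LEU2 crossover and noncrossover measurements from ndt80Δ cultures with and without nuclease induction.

A parameter taken from induced-minus-uninduced values could overstate crossing over and predict too few pairs without crossovers. Breakage persists during arrest, and the nuclease probably consumes young noncrossover precursors, making the control an overestimate of background.

Remeasure using Rec104 anchor-away. Let junctions accumulate for about seven hours, then block further breaks with 1 µg/mL rapamycin. Induce only after products stop rising, typically an hour later, and confirm that an uninduced portion stays flat. Using gains since induction, enter crossovers / (crossovers + noncrossovers). Treat this single-hotspot probability as approximate.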